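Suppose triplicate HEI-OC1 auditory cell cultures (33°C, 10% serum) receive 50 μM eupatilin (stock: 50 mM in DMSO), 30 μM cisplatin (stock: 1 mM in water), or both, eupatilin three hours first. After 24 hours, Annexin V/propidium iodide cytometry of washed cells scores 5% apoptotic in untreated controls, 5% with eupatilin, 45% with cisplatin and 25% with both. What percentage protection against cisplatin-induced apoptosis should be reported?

Your controls are untreated, so the solvents deserve a quick calculation. The eupatilin stock is diluted a thousandfold, giving 0.1% DMSO, and the cisplatin stock adds 3% water, lowering osmolality by roughly 10 mOsm/kg. Both are normally well tolerated and are very unlikely to shift apoptosis by 20 points. Eupatilin alone, which includes the DMSO, also leaves apoptosis at 5%.

A more specific worry is that DMSO can bind platinum and inactivate cisplatin, which would mimic protection. At 0.1% it is about 14 mM, nearly a 500-fold excess over the drug, so the rate matters. In neat DMSO, about 14 M, the reaction takes on the order of an hour or a few. Simple scaling to a thousandfold dilution gives roughly a thousand hours, against your 24. Aquated cisplatin reacts more readily, but DMSO must then compete with over 100 mM chloride, as well as the stronger sulfur nucleophiles already in medium and serum. Explaining your result would take something like half the active exposure being lost, and I would expect only a small loss. Your cisplatin stock is aqueous, so it never sits in concentrated DMSO.

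Washing can also discard detached apoptotic cells. The usual pooling of floating and adherent cells covers this, and losing a similar share of dying cells from both cisplatin groups would not create the difference between them.

Subtracting the background, cisplatin induces 45 − 5 = 40 percentage points of apoptosis alone and 25 − 5 = 20 points with eupatilin. You should report (40 − 20)/40, or 50% protection against cisplatin-induced apoptosis, at 24 hours with a three-hour pretreatment of 50 μM eupatilin.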